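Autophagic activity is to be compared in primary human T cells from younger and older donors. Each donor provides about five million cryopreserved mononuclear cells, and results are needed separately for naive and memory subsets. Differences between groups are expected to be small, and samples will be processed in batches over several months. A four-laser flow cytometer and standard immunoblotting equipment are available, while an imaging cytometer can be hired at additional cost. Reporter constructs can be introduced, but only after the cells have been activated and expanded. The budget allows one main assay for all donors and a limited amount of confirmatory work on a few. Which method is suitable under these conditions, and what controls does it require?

The most suitable method is flow cytometry of endogenous LC3-II, measured with and without a lysosomal inhibitor. It resolves subsets from small samples without sorting. Reporters require activation and expansion, which alter both autophagy and subset identity, while sorted subsets would give too little material for routine blots.

Rest thawed cells for a fixed period, such as two hours, then divide them between vehicle and 100 nM bafilomycin A1 for two hours, ideally in duplicate with about 500,000 cells per well. Stain for viability, CD3, CD4, CD8, CD45RA and CCR7. Permeabilise briefly with about 0.05% saponin before fixation to wash out soluble LC3-I, then stain for LC3. Report both median intensities, and choose their difference or ratio as the primary flux measure in advance. Analyse CD45RA-positive effector memory cells separately, since they expand with age and CMV infection.

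Use a pilot to establish that bafilomycin is saturating without toxicity and that the surface markers survive extraction. Include a fluorescence-minus-one or isotype control for each subset, because autofluorescence can rise with age, and Torin 1 with and without bafilomycin as a positive control. A VPS34 inhibitor such as SAR405 should suppress the accumulation, supporting specificity.

Batch variation is the main threat to a small difference. Balance age groups within every run, blind the samples, and always include an aliquot from one large reference donation. Keep to one antibody lot, standardise the cytometer with beads, record post-thaw viability and include batch in the analysis, with the donor as the unit of replication. Naive CD8 cells will probably be limiting in older donors, so set a minimum event count beforehand and use the pilot variance to decide donor numbers.

Spend the confirmatory budget on imaging cytometry for a few donors per group, again with and without bafilomycin, to check that the signal corresponds to LC3 puncta. It would be preferable as the main assay only if selective extraction proved irreproducible.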